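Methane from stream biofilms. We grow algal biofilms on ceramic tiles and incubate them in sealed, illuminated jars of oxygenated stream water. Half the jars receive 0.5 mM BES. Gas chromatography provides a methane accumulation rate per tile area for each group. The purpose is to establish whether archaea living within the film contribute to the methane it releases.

1. Scrape replicate tiles at setup and harvest, always including untreated ones, and assay mcrA and methanogen 16S rRNA genes and transcripts. This matters most because BES can stimulate other methane production, so matching rates could conceal successful inhibition.

2. Sacrifice triplicate jars several times on day one, log oxygen, and use two-sided slope tests. BES may move production either way.

3. Label control minus treated rate "net BES effect". It equals inhibited methanogenesis minus stimulated production, so zero does not limit the archaeal share.

4. Include dark and sterile-filtered pairs with and without BES, plus jars at about 500 µmol photons per square metre per second. Stimulation is known from lake water and its link to phototrophs is tentative, so our films need their own checks.

5. Call methanogens minor only when adequately sensitive molecular assays find none. Expression with a decrease under BES supports their involvement but does not quantify it.

6. Repeat for each collection, because stimulation ranges from negligible to many-fold and cannot be removed with a constant.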